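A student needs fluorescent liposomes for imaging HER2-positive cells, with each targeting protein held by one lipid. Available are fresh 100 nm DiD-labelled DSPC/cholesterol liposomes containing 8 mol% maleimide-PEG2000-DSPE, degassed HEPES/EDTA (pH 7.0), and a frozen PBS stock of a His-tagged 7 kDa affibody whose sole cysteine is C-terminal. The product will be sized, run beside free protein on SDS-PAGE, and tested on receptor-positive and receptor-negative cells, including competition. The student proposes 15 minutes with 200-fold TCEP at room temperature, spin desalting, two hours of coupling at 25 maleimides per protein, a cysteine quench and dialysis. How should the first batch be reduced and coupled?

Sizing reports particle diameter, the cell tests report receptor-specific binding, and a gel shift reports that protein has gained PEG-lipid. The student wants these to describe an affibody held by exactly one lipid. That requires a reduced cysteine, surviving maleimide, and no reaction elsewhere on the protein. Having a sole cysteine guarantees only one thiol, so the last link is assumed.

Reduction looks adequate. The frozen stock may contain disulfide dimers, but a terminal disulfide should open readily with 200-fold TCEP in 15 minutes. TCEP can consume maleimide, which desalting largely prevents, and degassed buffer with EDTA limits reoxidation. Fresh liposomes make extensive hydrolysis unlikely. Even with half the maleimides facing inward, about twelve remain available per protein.

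Could anything else on the protein take a second lipid? A large excess of TCEP would matter if there were an internal disulfide to open, because the extra thiols would meet a surface crowded with maleimides. An internal disulfide needs two cysteines, however, and this affibody has one. Even complete reduction can only give monomers with a single thiol each. That leaves groups such as lysines, but at pH 7.0 these are almost entirely protonated and react far more slowly than a thiol, and the cysteine quench removes the spare maleimides after two hours.

One anchor per protein is therefore the expected product. Neither a gentler reduction nor a lower maleimide density would change the number of cysteines, and the planned gel will already show whether the conjugate runs as one shifted band.

Run the first batch as proposed. Reduce with 200-fold TCEP for 15 minutes at room temperature, spin desalt into the degassed HEPES/EDTA, and add the protein straight to the 8 mol% liposomes at 25 maleimides per protein. Couple for two hours, quench with cysteine and dialyse.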